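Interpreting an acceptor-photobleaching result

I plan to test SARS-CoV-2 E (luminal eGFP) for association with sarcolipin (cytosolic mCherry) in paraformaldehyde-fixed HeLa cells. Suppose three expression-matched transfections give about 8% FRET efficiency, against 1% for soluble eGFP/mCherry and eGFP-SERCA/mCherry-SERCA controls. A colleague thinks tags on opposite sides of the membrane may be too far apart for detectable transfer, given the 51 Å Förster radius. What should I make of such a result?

FRET distance estimates grew out of work on small, freely rotating dyes in dilute solution. They assume that the labels can approach closely and rarely meet by chance. Bulky fluorescent proteins fixed in a membrane strain both assumptions.

A bilayer of about 40 Å, plus two barrels and their linkers, puts the chromophores roughly 65 to 90 Å apart. With a 51 Å Förster radius, that allows about 19% down to 3% transfer. The observed 8% corresponds nominally to 77 Å, comfortably within that range, although orientation and unpaired donors prevent a precise measurement. The separation could conceal an interaction, but it cannot create a signal.

Membrane crowding could create one, and the soluble control does not test for it. However, the SERCA pair gives only 1% with both tags on the same side. Chance transfer of 8% across the bilayer would require roughly several thousand acceptors per square micrometre, which is unlikely at matched expression without local clustering. The low controls also argue against a general bleaching artefact.

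The result therefore supports close association of E with sarcolipin, and the colleague's objection does not undermine it. It does not distinguish direct binding from membership of a shared complex or tight cluster.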